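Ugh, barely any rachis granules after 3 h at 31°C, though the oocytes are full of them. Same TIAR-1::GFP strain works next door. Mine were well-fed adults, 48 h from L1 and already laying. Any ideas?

Were they grown at 25°C? Laying by 48 hours from L1 suggests so, since at 20°C they'd be around L4. That's my bet, because rearing at even 24°C can nearly abolish large heat-induced granules in the rachis while oocytes still form theirs, possibly through acclimation.

Grow some at 20°C from hatching, ideally for two generations, and heat them 24 hours after L4. For a quicker answer, borrow next door's adults, ask their rearing temperature, and heat them beside yours. If only theirs respond, it's your culture conditions or stock, so check your incubator's real temperature, then try their worms on your plates.

If both fail, your agar probably isn't reaching 31°C quickly enough. Use sealed plates in a water bath checked with a separate thermometer.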